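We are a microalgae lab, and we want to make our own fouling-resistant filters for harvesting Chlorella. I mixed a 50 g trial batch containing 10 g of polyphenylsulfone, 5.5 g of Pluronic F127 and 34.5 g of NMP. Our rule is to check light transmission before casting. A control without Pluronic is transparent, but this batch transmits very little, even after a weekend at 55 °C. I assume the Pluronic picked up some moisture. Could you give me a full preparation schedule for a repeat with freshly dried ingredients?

Dry ingredients are good practice, but expect the repeat to be cloudy too unless you chill it. You have 20 wt.% polyphenylsulfone and 11 wt.% F127, just beyond the roughly 10 wt.% of additive that stays mixed at 25 °C. Miscibility gets worse with heat, leaving two phases anywhere between 20 °C and the solvent's boiling point. Cold brings them together, and they are slow to part again on the bench.

Try the following on your existing batch first, starting at step 3.

1. For a fresh batch, stir the polymers hard in NMP at 120 °C for around 5 hours.
2. Close the flask and allow about 12 hours at 60 °C for degassing. All heating must end here.
3. Bring the cloudy mixture to room temperature and gently blend any layers back together.
4. Hold it, tightly sealed, at about −16 °C. This is the step that matters most, and gelling is no reason to throw the batch away. Try overnight, then use small portions to see whether less time will do.
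5. Allow a few hours for it to reach 20–25 °C by itself. Opening it while cold would let water condense inside.
6. Repeat your transmission check, and look for smooth flow with no gel pieces or layering. If haze remains, give it longer in the freezer before reformulating.
7. Cast your filters without delay, using a room-temperature blade and plate. The liquid is metastable, so even warming it to remove bubbles could cloud it again.

This procedure rests on narrow evidence, with no established hold time or shelf life, and it is unknown whether a refrigerator would be cold enough. Follow the transmission of a leftover sample to find your casting window. Your polymer grades may also shift the boundary, so compare sealed portions above and below room temperature, including one chilled and brought back, before scaling up.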